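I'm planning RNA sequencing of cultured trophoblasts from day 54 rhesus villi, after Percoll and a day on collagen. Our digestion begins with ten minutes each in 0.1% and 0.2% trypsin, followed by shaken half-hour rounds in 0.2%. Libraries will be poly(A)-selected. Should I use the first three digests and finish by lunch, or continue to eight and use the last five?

Either choice lets a retained portion speak for the tissue, which misleads whenever the rule for keeping things is related to what they are. Brain imagers meet this logic when they delete corrupted frames and then average head motion over the remainder: the worst movements vanish from the summary.

Your rule is speed of release. With the short schedule, most trophoblasts would stay in the flask, and your profile would come largely from unidentified cells carrying both cytokeratin 7 (CK7) and vimentin. You might then report vimentin expression as a trophoblast trait.

Take the longer day. For reasons still untested, rounds 4–8 from this tissue give many more cells, and upwards of nine in ten are CK7-positive and vimentin-negative, compared with roughly four in ten early. Stroma stays scarce after Percoll and plating. Add serum to 10% to each late supernatant, pool, filter and run the gradient. Stain a sister well for both markers at 24 hours, aiming for 90% purity before making libraries.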